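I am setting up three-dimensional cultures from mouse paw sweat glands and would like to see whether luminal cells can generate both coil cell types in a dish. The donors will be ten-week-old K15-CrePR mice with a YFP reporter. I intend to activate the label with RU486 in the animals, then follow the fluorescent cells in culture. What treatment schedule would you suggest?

The usual choice would be a short pulse before harvest, but adult induction also labels myoepithelial cells, which could mimic bipotency in your cultures. K15 appears more selective earlier, so dose daily on postnatal days 5 through 9 and let the donors reach ten weeks without further treatment. Results vary among labs, so check littermates on day 22 with K8 and p63 staining, alongside vehicle and adult-induced controls. Proceed if early luminal labeling clearly exceeds background and almost no labeled coil cells are myoepithelial, and confirm this again at harvest.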